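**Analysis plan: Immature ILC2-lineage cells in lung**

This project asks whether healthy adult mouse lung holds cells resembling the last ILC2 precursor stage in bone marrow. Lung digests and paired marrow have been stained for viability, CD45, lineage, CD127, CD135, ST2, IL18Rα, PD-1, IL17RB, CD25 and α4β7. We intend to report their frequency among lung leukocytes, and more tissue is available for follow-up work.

**Population definition.** No α4β7 threshold will be imposed. Marrow precursors downregulate this integrin on gaining IL17RB, so a conventional progenitor gate could make their lung counterparts seem absent. IL18Rα-positive cells will be retained because, in marrow, that receptor outlasts commitment and declines only among ST2⁺ cells.

Candidates will be live CD45⁺ singlets that are Lin⁻ CD127⁺ CD135⁻ ST2⁻ IL18Rα⁺ PD-1⁻ IL17RB⁺, expressed as a percentage of live CD45⁺ singlets per mouse. ILC2 exclusion will rely on ST2, as some ILC2s lack CD25.

**Validation.** Each tissue will have its own fluorescence-minus-one controls. We will expose marrow to the lung enzymes to check for epitope loss, and backgate lung candidates to determine what share an α4β7 requirement would remove. Further aliquots will be tested for absence of T-bet and RORγt. Sorted candidates will be assessed for CD25⁺ ICOS-high progeny on day five of OP9-DL1 culture containing 20 ng/ml IL-7 and 50 ng/ml SCF.

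**Interpretation.** Evidence in lung is thinner than in marrow. We will call these cells presumptive precursors pending clonal testing.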